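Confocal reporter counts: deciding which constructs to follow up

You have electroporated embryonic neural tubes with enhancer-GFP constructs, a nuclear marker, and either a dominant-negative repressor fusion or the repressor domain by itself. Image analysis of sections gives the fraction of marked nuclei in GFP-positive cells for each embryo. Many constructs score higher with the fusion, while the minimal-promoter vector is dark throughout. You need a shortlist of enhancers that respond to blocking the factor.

Possible cause: The fusion may be raising reporter activity broadly, through nonspecific activation or increased differentiation. Even unrelated enhancers can gain around 2- to 4-fold, and counting by microscope does not remove the effect. Neither does the repressor-only control. The dark vector cannot exclude it, because a multiple of almost nothing may still be undetectable.

Remedy: Repeat the electroporations with an added enhancer for an unrelated neural tube cell type, cloned into the same vector. Choose one that labels enough cells to count, where the factor specifically governs neither the enhancer nor the cell type. Test it with both effectors, keeping imaging settings and thresholds constant.

Divide each construct's mean positive fraction with the fusion by its mean with the repressor alone. Divide each candidate's ratio by the unrelated enhancer's ratio. Shortlist only candidates that increase significantly and whose final quotient is clearly above 1 in two independent experiments.

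Caution: Evidence for the usual size of this background is limited, so measure yours. Inspect raw fractions too, since near-zero baselines make ratios erratic.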